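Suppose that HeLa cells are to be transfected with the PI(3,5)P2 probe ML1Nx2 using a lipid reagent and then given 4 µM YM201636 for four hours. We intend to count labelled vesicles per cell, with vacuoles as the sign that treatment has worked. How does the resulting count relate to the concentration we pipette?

The count reflects available drug, and dissolved dose equals added dose minus precipitated dose. That last term matters because, as seen informally at the bench, YM201636 can precipitate easily around transfection reagents.

Can vacuoles show that the term is zero? Four hours at 100 nM already affects HeLa cells mildly, and 100 nM divided by 4,000 nM is one fortieth. Cells could thus respond with most of the drug gone.

Delivery therefore needs its own safeguard. Follow a working procedure: wash at least three times with complete medium, add drug in fresh medium, and search microscopically for precipitate before counting.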